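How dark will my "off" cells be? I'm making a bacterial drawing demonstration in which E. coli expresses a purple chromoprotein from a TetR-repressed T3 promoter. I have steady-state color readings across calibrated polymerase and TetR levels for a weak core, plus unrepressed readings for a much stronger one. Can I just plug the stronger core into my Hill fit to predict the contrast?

Best answer: That would flatter the contrast. Even saturating TetR leaves expression proportional to x = T/K_A, your polymerase level divided by the core's activation constant. Tenfold more drive means roughly tenfold more color above background β. Use

color = β + αx^m/[1 + x^m + (R/K_R)^n] + δx,

where R is TetR. Fit α, K_A and m from unrepressed readings, then K_R and n from the TetR curve. Its plateau gives δ = (plateau − β)/x. For the stronger core, change only K_A. Changing operators means refitting K_R, n and δ.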